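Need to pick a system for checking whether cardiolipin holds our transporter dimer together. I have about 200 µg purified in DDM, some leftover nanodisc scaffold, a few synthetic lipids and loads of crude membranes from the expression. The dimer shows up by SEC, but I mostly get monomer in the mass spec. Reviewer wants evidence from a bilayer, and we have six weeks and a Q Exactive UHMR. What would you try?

I'd use proteoliposomes with and without cardiolipin, since that tests dependence directly. Nanodiscs can trap whichever oligomer they assemble around.

1. Spend about 20 µg checking for bound cardiolipin and ramping activation, ideally after exchange into C8E4 or LDAO if tolerated. Stripping DDM may be breaking your dimer. If cardiolipin co-purifies, wash it off with extra detergent and check again.
2. Reconstitute 40 µg each into 3:1 POPE:POPG with 0 or 10% cardiolipin, replacing PG to match charge. Start near 10:1 lipid to protein by weight, remove DDM with Bio-Beads, and save the remainder for repeats.
3. Exchange into 200 mM ammonium acetate, sonicate briefly and spray with a strong supercharger, such as 0.1% 3-nitrobenzyl alcohol, to help free the protein from so much lipid. Ramp in-source trapping from about 50 to 300 V, comparing dimer fractions at identical settings and looking for cardiolipin adducts near 1.4 kDa.
4. Crosslink a few micrograms of each with 0.1 to 1 mM DSS in HEPES and blot, including an SDS-solubilised control. This provides bilayer evidence even if ejection breaks the dimer.

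If you have no usable spectra by week three, concentrate on crosslinking, adding a higher lipid ratio to exclude crowding. Vesicles from your crude membranes are worth a parallel day if the transporter is prominent on Coomassie, though they show association rather than dependence. They carry far less lipid per protein, so if they're bacterial, try 5% (v/v) glycerol instead, which supercharges mildly and steadies the spray. It may not suit every membrane, so compare with and without. Order cardiolipin today if you lack it.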